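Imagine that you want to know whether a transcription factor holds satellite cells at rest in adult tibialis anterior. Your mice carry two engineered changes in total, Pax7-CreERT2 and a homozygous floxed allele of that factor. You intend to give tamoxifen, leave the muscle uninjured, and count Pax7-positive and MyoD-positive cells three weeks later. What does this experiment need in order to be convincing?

Confirm that tamoxifen removes the gene from the satellite cells, because every count depends on that. Check recombination in sorted cells and, if you have a good antibody, loss of the protein. Then compare with tamoxifen-treated mice that carry the same Cre driver and wild-type copies of your gene. Count total satellite cells as well as the MyoD+ fraction, so that you notice cell loss.

Some of you will be wondering about RCAS. When adult mice carry both Pax7-CreERT2 and Rosa26-LSL-tva-lacZ, it is a mistake to rule it out just because it favors dividing cells. Tail-vein dosing labels enough satellite cells in their uninjured tibialis anterior to read a knockdown. Its performance varies from one laboratory to another, so you would first check yield, TVA dependence and whether most labeled cells had stayed undivided.

But look at our genotype. There is no TVA allele, and mice don't naturally make that receptor, so RCASBP(A) has no way in. You also have the floxed gene already. Carry on with the conditional knockout.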